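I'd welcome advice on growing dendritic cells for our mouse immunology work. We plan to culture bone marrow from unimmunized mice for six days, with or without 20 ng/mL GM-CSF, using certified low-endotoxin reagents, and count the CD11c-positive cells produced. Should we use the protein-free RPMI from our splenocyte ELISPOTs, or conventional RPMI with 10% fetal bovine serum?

Endotoxin is what most people would ask about, but your certified reagents cover that.

You are adding a factor to a rich mixture, and if the mixture already provided the same signal, your control would read high and the factor would seem unimportant. That can happen in ELISPOT, where proprietary medium may stimulate one immunization group's splenocytes and imitate activation in vivo. Comparing the same cells in base RPMI, which suffices for 24 hours, can expose it.

For that to mislead you, serum would have to replace GM-CSF. In standard six-day marrow culture it does not, and without the added growth factor few dendritic cells develop. Protein-free RPMI, meanwhile, fails to sustain marrow for that long. Use the conventional 10% serum in both arms, feed on your normal schedule, and count on day six.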